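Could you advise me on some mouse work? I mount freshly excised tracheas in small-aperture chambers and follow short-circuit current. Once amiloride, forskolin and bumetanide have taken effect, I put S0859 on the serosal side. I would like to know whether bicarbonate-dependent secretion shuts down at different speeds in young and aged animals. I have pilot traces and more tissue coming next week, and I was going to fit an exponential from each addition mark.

Reserve some of that tissue for controls, because the start of your curve may contain two opposing responses. S0859 can briefly push current upward while inhibition is developing. Fitting through that stretch gives a spurious lag and a distorted rate, which you could mistake for an effect of age. In human bronchial cultures, the rise persists without CFTR activity and is sensitive to CaCCinh-A01. That points to calcium-activated chloride channels, although the evidence is thin and mice may differ.

First, in both age groups, apply amiloride, CFTRinh-172, forskolin and bumetanide, followed by S0859 or vehicle. Note how large any rise is, how long it lasts and where the current ends up. If the drug and vehicle traces coincide, your original analysis will do.

Second, look for the lowest mucosal CaCCinh-A01 dose and shortest pretreatment that abolish the rise while preserving the forskolin response. Be prepared to abandon the blocker. In mouse trachea it can block the cAMP response, and a transient can persist at 30 µM. Either failure rules it out.

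Third, run your usual sequence, including the blocker only if it passed. Let the current steady before S0859, and close with CFTRinh-172 to define zero CFTR current.

Fourth, fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final level and A is the decaying amplitude. Begin after mixing if suppression worked, and otherwise after the duration seen in your controls. Subtracting the baseline-corrected control is permissible only if it returns to baseline, and is approximate because blocking CFTR shifts the chloride driving force. Your controls may well settle lower, in which case subtraction would discard genuine inhibition.

Finally, confirm that τ holds with later starting points and across whichever methods were usable. Call it apparent, since it includes drug penetration and this approach has not been validated for kinetics. If the rise covers most of the fall, compare ages by plateau inhibition alone.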